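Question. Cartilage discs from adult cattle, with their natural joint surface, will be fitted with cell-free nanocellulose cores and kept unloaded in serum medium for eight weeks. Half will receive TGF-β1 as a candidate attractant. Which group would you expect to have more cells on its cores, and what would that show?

Model answer. The treatment may change the specimen's physical condition as well as the property under test. A measurement sensitive to both confuses them. Calcium, for example, can make heat-set pea gels test softer, probably through trapped bubbles, which is mistaken for weaker protein bonding.

Here the relevant condition is surface erosion, which appears to set chondrocytes loose and which TGF-β1 can reduce. Controls may therefore carry more cells without attracting them any better. Laboratories report mixed results, so this prediction needs checking.

Counts should be interpreted together with erosion. Grade the surface blind, from 0 (smooth) to 3 (entirely lost), in every section counted, and compare groups both overall and at similar grades. Sparse cells beside smooth cartilage would suggest protection without excluding attraction.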